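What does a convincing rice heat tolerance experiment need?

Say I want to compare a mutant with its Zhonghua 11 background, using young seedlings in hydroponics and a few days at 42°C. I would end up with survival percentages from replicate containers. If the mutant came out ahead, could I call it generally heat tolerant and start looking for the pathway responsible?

You would first need to know how much of that advantage depends on dry air. People assume a hydroponic plant cannot go thirsty, but at this temperature the shoots lose enough water to contribute to death. Zhonghua 11 survives better at saturation than at 65% relative humidity, and the water-conserving mutant hst1 is less far ahead of it at saturation.

Matching the humidity of your unheated controls will not solve this. At 65%, air at 42°C has more than twice the vapor pressure deficit of air at 28°C, so it pulls much harder on leaf water.

The main thing is to test each genotype at both 65% and 100% humidity. A workable setup uses ten-day-old seedlings in 4.5 liters of solution, topped up every day. Heat some containers for three days and others for four, then allow ten days of recovery before counting. Record the temperatures of the leaves and the solution, so you can tell whether a treatment changed heating as well as drying.

Alongside survival, follow leaf relative water content in additional plants. You could sample at 0, 12, 24 and 36 hours. Do not stop after the first afternoon, because a difference can take a day to show. Weigh each sample at once, soak it overnight and blot it for the turgid weight, then oven-dry it. The calculation is 100 × (fresh weight − dry weight)/(turgid weight − dry weight).

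Watch for both lines nearing 100% survival in humid air. Any gentler treatment could close the gap that way, so increase the duration before interpreting it.

Then let the results choose your follow-up. Wetter mutant leaves and a reduced lead at saturation mean you should investigate water conservation. For any lead that survives saturation, investigate other forms of protection too.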